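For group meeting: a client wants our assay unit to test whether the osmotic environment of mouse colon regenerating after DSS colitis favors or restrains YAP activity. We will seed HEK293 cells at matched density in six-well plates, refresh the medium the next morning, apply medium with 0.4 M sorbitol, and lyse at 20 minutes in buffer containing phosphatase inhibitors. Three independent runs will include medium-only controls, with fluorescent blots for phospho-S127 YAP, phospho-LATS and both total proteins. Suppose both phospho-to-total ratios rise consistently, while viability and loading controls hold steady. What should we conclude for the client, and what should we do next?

If both ratios rise in three runs, we can believe that sorbitol activates LATS and increases S127 phosphorylation. Matched seeding makes density an unlikely explanation, medium-only controls cover the medium change, and steady viability and loading argue against cell loss.

But suppose the regenerating colon's osmotic environment really favors YAP. Would we have seen that? We would need phospho-S127 to track activity, and we haven't tested that it does. This phosphate restrains YAP by recruiting 14-3-3, which holds it in the cytoplasm. Osmotic shock activates other kinases too, including NLK, and phosphorylation of neighboring S128 can disrupt that binding. YAP could therefore enter the nucleus and drive transcription while our blot looks inhibitory. We can't say whether that happens here, but it is a real risk, and it would reverse our answer. More S127 blots wouldn't resolve it.

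We would also need our stimulus to resemble the tissue. Adding 0.4 M sorbitol takes a kidney-derived line abruptly to roughly 700 mOsm/kg, whereas colon repairs over days. We have been given no measurement showing that its environment is even hypertonic. This worries us more, because a perfect activity assay could still describe a condition the colon never meets.

We should tell the client that acute, severe hyperosmotic stress raises LATS and YAP S127 phosphorylation in HEK293 cells, and that the effect on YAP activity in regenerating colon remains undetermined. Next, we'll request colonic luminal fluid from recovering and untreated mice and measure its osmolality, as an approximation of what the epithelium faces. We'll then apply that range to colon organoid monolayers and judge YAP by nuclear localization and Ctgf and Cyr61 transcripts, sampling from 20 minutes to 24 hours.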